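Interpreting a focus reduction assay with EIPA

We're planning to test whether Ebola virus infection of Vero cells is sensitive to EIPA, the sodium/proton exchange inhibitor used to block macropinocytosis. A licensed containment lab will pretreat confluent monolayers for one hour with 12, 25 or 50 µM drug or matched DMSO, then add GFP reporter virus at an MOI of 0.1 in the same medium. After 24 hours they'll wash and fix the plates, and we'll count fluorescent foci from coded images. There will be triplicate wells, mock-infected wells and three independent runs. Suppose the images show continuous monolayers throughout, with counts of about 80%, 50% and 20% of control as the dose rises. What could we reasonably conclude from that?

I first wonder whether 25 hours of EIPA could lower the counts simply by removing cells. To explain reductions of 50% and 80%, the loss would have to be extensive, and washed monolayers would show obvious gaps. These remain continuous, so I don't think detachment or gross killing accounts for the result.

Attached cells can still have altered physiology, though. EIPA affects intracellular pH and is present throughout, while a GFP focus requires entry, viral transcription and translation. Effects after entry could therefore contribute, particularly at 50 µM. That limits what I can say about mechanism, but the question being tested is whether infection is sensitive to the drug.

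I'd conclude that EIPA reduces Ebola reporter virus infection of Vero cells in a dose-dependent way, by about 20%, 50% and 80%, with half-maximal inhibition at roughly 25 µM and no evident monolayer loss. This is consistent with a role for macropinocytosis, although it doesn't by itself locate the block at uptake. Making that stronger claim would call for a time-of-addition or uptake experiment with a parallel viability measurement.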